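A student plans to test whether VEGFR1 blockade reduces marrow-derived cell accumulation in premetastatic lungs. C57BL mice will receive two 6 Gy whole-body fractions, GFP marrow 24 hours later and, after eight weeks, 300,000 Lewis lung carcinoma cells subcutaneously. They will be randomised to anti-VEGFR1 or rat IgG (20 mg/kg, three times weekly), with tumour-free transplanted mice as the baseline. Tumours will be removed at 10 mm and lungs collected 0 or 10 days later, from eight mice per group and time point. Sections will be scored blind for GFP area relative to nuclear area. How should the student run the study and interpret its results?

Lethal irradiation followed by GFP marrow replaces the host's blood-forming system, so GFP area in the lung measures donor-derived cells, including macrophages that have settled there since transplantation. Irradiation does inflame the lung and contributes to this background. However, the acute response has largely subsided by eight weeks, and every group, including the tumour-free baseline, has had the same procedure. Any remaining effect is shared, so it cannot account for an excess in tumour-bearing mice or a difference between randomised treatments.

The student should run the study as planned. They should confirm engraftment in blood before implantation, start both antibodies on the same schedule, and collect baseline lungs at matching times after transplantation. Lungs should be perfused and inflated consistently, imaged with fixed settings and sampled systematically, with the sections averaged to give one value per mouse. Recording the time taken to reach 10 mm and checking sections for tumour deposits will document the stage being compared.

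The analysis should compare anti-VEGFR1 with IgG at days 0 and 10, using eight mice per group and reporting differences with confidence intervals. A higher GFP-to-nuclear ratio in IgG mice than at baseline indicates tumour-induced accumulation. A lower ratio with anti-VEGFR1 than with IgG means that blockade reduces that accumulation. If both treated groups rise similarly above baseline, the result indicates that this regimen does not appreciably prevent it.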